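A DNA pulldown is meant to reveal which proteins a gene regulator recruits. The regulator sits on DNA-coated beads and collects partners from an extract. Overloading it can make a good recruiter look feeble, possibly because regulator shed from the beads competes for those partners.

Auxin-triggered depletion is meant to clear a selected protein from yeast. A receptor links that protein to the cell's degradation machinery, yet abundant receptor can leave more behind, perhaps by occupying each side separately.

Either way, excessive treatment can pass for poor material.

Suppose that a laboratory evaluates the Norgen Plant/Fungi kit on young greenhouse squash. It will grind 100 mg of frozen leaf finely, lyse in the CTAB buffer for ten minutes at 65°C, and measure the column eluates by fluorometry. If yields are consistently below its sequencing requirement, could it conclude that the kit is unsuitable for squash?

This verdict would rest on a single intense setting, which might lie on the falling side of the response. Lysis temperature stands where regulator and receptor levels stood, although the proposed mechanism differs: heat may free mucilage that keeps DNA from binding. The evaluation would understate the kit's ability, and a serviceable method might be discarded.

The conclusion is premature, because young squash leaves give about three times more DNA in this kit when the heating is omitted, and such extracts work for genotyping-by-sequencing. Repeat the extraction on equal portions of the same powders, holding one set at about 25°C for ten minutes with occasional inversion and the other at 65°C. Judge the kit by the better yield.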